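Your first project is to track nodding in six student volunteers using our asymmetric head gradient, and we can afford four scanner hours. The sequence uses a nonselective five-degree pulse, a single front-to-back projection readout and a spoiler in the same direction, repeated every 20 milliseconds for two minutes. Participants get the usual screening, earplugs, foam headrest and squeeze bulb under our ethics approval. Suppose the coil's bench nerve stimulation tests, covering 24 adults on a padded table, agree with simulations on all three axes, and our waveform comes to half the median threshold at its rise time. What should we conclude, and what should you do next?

Half the median threshold sounds comfortable, but it only helps if the bench volunteers were exposed much as mine will be. They lay on a padded table, whereas mine will have a foam headrest inside the scanner. Both supports are insulating, so that swap shouldn't change the induced currents appreciably, and the static field shouldn't shift nerve thresholds in any important way. My sequence adds radiofrequency pulses, but five degrees every 20 milliseconds deposits little power, which the scanner monitors anyway.

The more interesting difference is that my participants will move. Stimulation in an asymmetric head coil depends on where the face and shoulders sit, and nodding brings the nose or forehead into a slightly different field. Still, a nod on a headrest moves them by a centimeter or two, probably not much more than head size and placement varied among 24 adults. I can't exclude a modest drop in threshold, but a factor of two seems unlikely.

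Driving several axes together could make single-axis tests misleading, but my pulse needs no slice gradient, and the readout and spoiler share one tested axis. The comparison is already at our rise time. Nor should two minutes of repetition build toward stimulation, because nerves integrate over far shorter times than the repetition interval. A median does leave room for an unusually sensitive person, who might feel tapping or tingling. That would end when the gradients stop, and they have the squeeze bulb.

I conclude that stimulation is unlikely and that the existing evidence reasonably covers this experiment. More threshold testing would use up scarce hours with little chance of changing the decision. I'll book the six volunteers into forty-minute slots and run the sequence as written under our existing approval.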